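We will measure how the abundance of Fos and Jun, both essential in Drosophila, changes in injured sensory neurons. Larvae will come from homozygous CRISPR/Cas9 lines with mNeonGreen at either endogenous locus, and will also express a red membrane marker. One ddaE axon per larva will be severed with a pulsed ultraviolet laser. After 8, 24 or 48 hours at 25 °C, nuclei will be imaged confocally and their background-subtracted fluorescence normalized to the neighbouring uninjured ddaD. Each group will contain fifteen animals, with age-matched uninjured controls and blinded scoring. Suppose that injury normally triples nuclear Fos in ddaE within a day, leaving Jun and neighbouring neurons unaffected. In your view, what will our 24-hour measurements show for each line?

Your signal starts at the endogenous loci, so the tagged proteins should be made under normal control. The fusion could disturb their function or turnover, but both genes are essential and your larvae are homozygous, with no untagged copy to compensate. Seriously impaired proteins would not give you viable lines. A subtle change in stability remains possible, but it would largely cancel between neurons unless it specifically affected the injury response.

Next, the protein has to become fluorescent and reach the nucleus. mNeonGreen matures in roughly tens of minutes, so some new Fos will be dark, but that should cost little in a rise developing over a day. Degradation should generally remove the tag along with the protein, and any freed fluorophore would spread through the cell instead of concentrating in the nucleus. The ultraviolet pulse is aimed at the axon, and any incidental bleaching should be replaced well before imaging.

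Finally, the number depends on ddaD being a stable reference. Its axon runs close to that of ddaE, so a stray cut could activate it and compress the ratio. Your membrane marker lets you see that, and a clean cut leaves neighbours unaffected under your assumption. Any baseline difference between the two neurons is covered by the uninjured controls.

At 24 hours, I expect the Fos line to show a ddaE/ddaD ratio about three times that of age-matched uninjured controls, and the Jun line to match its controls. If the two neurons start equally bright, the ratios will be about 3 and 1.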